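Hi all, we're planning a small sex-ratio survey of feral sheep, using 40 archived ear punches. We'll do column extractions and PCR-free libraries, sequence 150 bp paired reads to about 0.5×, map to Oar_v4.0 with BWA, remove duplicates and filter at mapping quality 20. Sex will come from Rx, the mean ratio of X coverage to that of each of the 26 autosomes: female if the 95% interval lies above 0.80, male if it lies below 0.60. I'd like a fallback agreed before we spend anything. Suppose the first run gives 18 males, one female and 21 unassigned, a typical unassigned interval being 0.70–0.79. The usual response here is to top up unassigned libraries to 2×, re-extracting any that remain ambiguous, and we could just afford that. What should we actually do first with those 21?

At 0.5×, each library should contain millions of reads, so counting noise on the X is tiny. The Rx interval mainly reflects systematic differences among autosomes, which would persist at 2×. Degraded punches could yield fewer reads, but that would tend to widen intervals rather than gather them near 0.75.

Mixed DNA could give that value. However, freemartin chimerism is uncommon and chiefly affects blood, while contamination during punching or extraction would require roughly equal male and female contributions in about half the samples. Amplification bias is unlikely in PCR-free libraries. The counts suggest something simpler: with 18 males and only one female, the 21 are probably the missing ewes.

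Mapping could explain their low values. Oar_v4.0 lacks an assembled Y, so some Y reads may land on the X, but that would raise males without lowering females. X reads, meanwhile, can map to unplaced scaffolds or match several repeats and be discarded at mapping quality 20. Dividing the survivors by the full chromosome length then understates coverage. If the X loses proportionally more than the autosomes, both sexes shift downward, and deeper sequencing or fresh extracts would reproduce the shift.

This can be tested for free. If females sit near 0.75, the called males should sit near 0.37 or slightly above, a bias hidden by their passing the 0.60 cutoff. Males near 0.50 would count against this explanation.

The first step should be to plot Rx for all 40 and recalibrate against the male cluster, calling the 21 female if they form a distinct group at about twice its value. That outcome is very likely. Confirm the calls using uniquely mappable autosomal and X windows, excluding the pseudoautosomal region, before paying for any top-up.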